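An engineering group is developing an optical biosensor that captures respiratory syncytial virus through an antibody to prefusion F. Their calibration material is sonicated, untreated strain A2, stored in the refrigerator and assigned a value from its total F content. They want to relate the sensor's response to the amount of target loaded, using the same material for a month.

Let total F be T and its prefusion fraction be p. The sensor sees pT, yet calibration assumes T. Refolding is spontaneous and irreversible, so p only falls. Sonication can leave it small, and three refrigerated days bring it near zero.

Against a stabilized prefusion standard, AM22 estimates pT and motavizumab estimates T, so their quotient tracks p. Time a cold, unsonicated harvest by that quotient. Calibrate that day, or immediately fix with around 0.05% formaldehyde. Too little permits decay and too much destroys binding, so confirm your own window.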